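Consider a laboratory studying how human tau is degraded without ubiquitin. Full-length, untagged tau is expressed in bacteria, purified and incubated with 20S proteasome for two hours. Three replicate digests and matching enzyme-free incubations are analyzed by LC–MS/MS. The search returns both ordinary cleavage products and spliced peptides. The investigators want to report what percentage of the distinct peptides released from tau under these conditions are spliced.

A simple proportion answers this question. Remove peptides found in the enzyme-free incubations, collapse repeated identifications into unique sequences, and prefer a non-spliced assignment whenever it explains a spectrum equally well. Divide the spliced count by the total count in each replicate, and report the mean and range.

More work is needed when short synthetic peptides stand in for a protein. Their artificial ends contribute many products, and products retaining an end are spliced much more often than internal ones, so pooling the two overstates what the protein would give. Chemical synthesis also leaves deletion impurities whose fragments can look spliced.

Here the substrate is the complete protein, made in bacteria. Its ends belong to the molecule under study, and it has undergone no chemical coupling steps. There is no length difference to account for and no reason to order a second synthesis.

Report the pooled percentage with the search settings and error control, since these affect its level. Describe it as a share of distinct sequences, which does not measure molar yield.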